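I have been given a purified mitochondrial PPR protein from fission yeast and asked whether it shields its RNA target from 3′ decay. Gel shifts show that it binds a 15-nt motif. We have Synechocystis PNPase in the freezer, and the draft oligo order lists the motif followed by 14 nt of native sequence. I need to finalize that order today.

Those 14 downstream nucleotides are the risk. Once engaged on a tail, PNPase may push a bound protein off and digest the site, giving a false negative. Even about 8 nt may suffice. I will end the RNA 0–1 nt after the motif, with a 3′ hydroxyl, and score full-length survival against a protein-only lane, expecting no shorter band. Boundary mapping can wait for Dis3 and a separate tailed RNA. Evidence is thin and varies between labs, so I will run the drafted oligo alongside, with BSA and nonbinding RNA controls.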